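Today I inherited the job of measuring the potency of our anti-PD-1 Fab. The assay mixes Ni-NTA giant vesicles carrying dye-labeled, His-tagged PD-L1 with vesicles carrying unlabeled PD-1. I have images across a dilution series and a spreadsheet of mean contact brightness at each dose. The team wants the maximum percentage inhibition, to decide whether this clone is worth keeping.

What would complete inhibition look like? I cannot assume every contact fades. PD-L1, like refolded class I peptide-MHC, can accumulate between vesicles without any receptor. An anti-PD-1 Fab would leave those contacts bright, making full blockade look partial.

Only one laboratory's evidence supports this, so I will image our PD-L1 alone at assay loading. I will divide background-subtracted contact intensity by the two free-membrane intensities summed, and look for values above 1. Then I will repeat the titration with lipid-dyed PD-1 vesicles and calculate inhibition from PD-L1–PD-1 pairs only.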